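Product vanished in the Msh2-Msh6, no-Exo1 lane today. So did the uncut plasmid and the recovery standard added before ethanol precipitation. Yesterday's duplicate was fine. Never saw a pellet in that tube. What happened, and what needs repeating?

You almost certainly lost the DNA at the ethanol precipitation. The recovery standard went in after the reaction and vanished along with the product and uncut plasmid, so this isn't a repair result or an effect of Msh2-Msh6. Most likely the pellet left with the supernatant or the wash, or it never formed because that tube missed its salt or carrier. Small pellets are often invisible, so not seeing one fits but can't tell you which.

If you still have the tube, rinse the wall with 10 µL of warm TE and run that, in case the DNA dried there. If you kept the supernatant, add carrier, make sure it has salt, chill it and spin again. Treat anything you rescue as a qualitative check.

Provided the standard looks normal in the other lanes, those are fine. Record this one as missing because of failed recovery, rather than as zero, and keep yesterday's result. Repeat just the Msh2-Msh6, no-Exo1 reaction, ideally in duplicate, alongside a complete reaction and whichever control you compare it with directly. That gives you a same-day comparison, which matters if this lane is the background you subtract. I wouldn't use yesterday's value to correct today's lanes.

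For the repeat, put 10 to 20 µg of glycogen or GlycoBlue per sample into a shared mix with the recovery standard and sodium acetate (0.3 M final), so no tube can miss one component. Add 2.5 volumes of ethanol, mix well, chill for 20 minutes and spin at top speed for 20 to 30 minutes with the hinges facing out. Pipette off from the opposite side, and spin again after the 70% wash, which is when pellets tend to slip. Keep the supernatants until you've seen the gel.

If it keeps happening in different tubes, switch to a spin column cleanup. I'd only suspect nuclease carried over from the prep if the same condition disappears again despite a visible pellet.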